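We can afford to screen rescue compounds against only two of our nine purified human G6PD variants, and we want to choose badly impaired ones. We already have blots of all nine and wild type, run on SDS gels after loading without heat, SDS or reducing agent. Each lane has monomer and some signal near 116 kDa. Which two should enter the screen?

Start from what survives electrophoresis. Working enzyme largely separates, giving roughly 70% monomer. Losing structural NADP+ binding creates a dysfunctional dimer that resists separation and lags behind normal dimer. Choosing the lanes with least dimer would thus overlook your intended targets.

It follows that the lagging species needs its own measurement. Using background-corrected intensities, calculate top/(top + middle + bottom + monomer), and likewise for each other band. Shortlist variants whose top fraction most exceeds wild type and whose monomer is reduced. This pattern has not held in every lab, so assay their activity before committing.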